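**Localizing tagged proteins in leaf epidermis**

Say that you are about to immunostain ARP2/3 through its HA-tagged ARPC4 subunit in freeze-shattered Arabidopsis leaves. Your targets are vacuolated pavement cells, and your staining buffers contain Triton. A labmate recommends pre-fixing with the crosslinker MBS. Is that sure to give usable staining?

Yes, in these cells you can expect clear signal with very low background. That confidence comes from bench experience and does not extend to cells with dense cytoplasm, where the method is unreliable.

1. Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton. Exclude Tris, glycine and thiols, which react with MBS.
2. Dilute MBS from dry DMSO immediately before use, because it hydrolyzes in water.
3. Pre-fix shoots in this buffer with 400 µM MBS for 20 minutes at room temperature. Otherwise, expect the staining solutions to remove ARP2/3, despite its tolerance of 1% Triton in microsomes.
4. Transfer for one hour to buffer containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde to complete fixation.
5. Wash, blot and freeze-shatter, since antibodies need cracks in the wall.
6. Permeabilize for one hour in PBS with 0.1% Triton, then use washes containing 50 mM glycine to quench leftover aldehydes.
7. Stain for both HA and actin. Actin reveals where antibodies entered, so read the HA signal in actin-positive cells.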